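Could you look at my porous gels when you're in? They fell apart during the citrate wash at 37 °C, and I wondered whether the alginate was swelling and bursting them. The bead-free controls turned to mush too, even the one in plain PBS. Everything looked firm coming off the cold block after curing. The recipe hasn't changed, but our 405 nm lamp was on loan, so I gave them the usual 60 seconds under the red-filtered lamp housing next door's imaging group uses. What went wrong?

The gels almost certainly never photocrosslinked. A red filter blocks the violet light your photoinitiator needs, so those 60 seconds did essentially nothing. Assuming these are GelMA or a similar gelatin-based gel, they looked firm because they set physically on the cold block, and then they melted at 37 °C. The bead-free control failing in plain PBS rules out both alginate swelling and citrate as the cause.

Get the 405 nm lamp back, or borrow another with a known output, and remake them with fresh precursor. A 365 nm source also works with LAP, though you'll need to recheck the exposure. As a starting point, try about 10 mW/cm² for 60 seconds. More time under the red filter won't help.

Before using more beads, cure one small plain gel and put it in PBS at 37 °C for 30 minutes beside an unexposed one. The cured gel should hold while the other melts. If both melt, measure the lamp output at the sample and make fresh initiator stock.

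The mushy gels aren't recoverable, but any unwashed ones kept cold and dark may still cure under the right lamp, so they'd make useful test pieces. It's worth keeping that warm PBS check for every batch, since firmness in the cold tells you little about the cure.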